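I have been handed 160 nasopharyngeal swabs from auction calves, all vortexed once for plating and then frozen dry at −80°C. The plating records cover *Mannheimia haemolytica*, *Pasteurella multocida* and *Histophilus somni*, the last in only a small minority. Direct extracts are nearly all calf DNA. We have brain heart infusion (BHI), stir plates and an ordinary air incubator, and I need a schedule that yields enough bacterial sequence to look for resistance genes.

Reads from a broth reflect each species' share of the DNA at harvest, and those shares keep shifting after total growth stops. I should expect *M. haemolytica* to flatten near 8 hours and total 16S near 10, with the other two peaking around 14. Stopping at the 16S plateau would shortchange both. *H. somni* stays on my list, since it can grow from swabs in aerated broth despite its textbook need for CO₂ and supplements.

Those timings rest on little evidence, so I will check them. I'll stir known-positive and known-negative swabs individually in 14 mL of BHI with 1% glucose at 35°C under breathable seals. I'll pellet 1 mL at the start and every two hours from 8 through at least 16, then run species-specific and 16S qPCR on equal DNA inputs.

Each species needs its positives plotted separately, or my many negatives will bury the *H. somni* rise. I'll harvest where the targets are jointly highest and clear of the negatives. Wherever coverage stays low, a missing resistance gene will tell me little.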